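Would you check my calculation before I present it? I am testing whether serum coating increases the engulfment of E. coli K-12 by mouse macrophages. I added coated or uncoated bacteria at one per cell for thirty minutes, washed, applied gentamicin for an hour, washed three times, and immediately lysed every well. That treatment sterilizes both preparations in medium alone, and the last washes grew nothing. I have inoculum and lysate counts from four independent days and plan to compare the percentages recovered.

Your calculation suits this experiment. Gentamicin becomes a concern when it stays on macrophages for hours after the initial kill, because they gradually take it in and it can act on the bacteria inside. That can distort survival comparisons, especially between strains of unequal sensitivity. You lysed every well straight after a one-hour treatment, so there was no prolonged exposure, and you can use the counts you have.

For each well, convert colonies to total colony-forming units using the dilution, plated volume, and lysate volume. Then calculate percentage uptake as 100 × lysate total / inoculum total. Use the separately measured inoculum for each preparation, since serum treatment can change the number of viable bacteria added.

Average the replicate wells within each day and calculate that day's coated-to-uncoated ratio. Show all four pairs, and report the geometric mean ratio with a confidence interval calculated on the log scale. Your sterile medium controls and clean washes support treating the recovered bacteria as internalized. Present the result as uptake of viable bacteria.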